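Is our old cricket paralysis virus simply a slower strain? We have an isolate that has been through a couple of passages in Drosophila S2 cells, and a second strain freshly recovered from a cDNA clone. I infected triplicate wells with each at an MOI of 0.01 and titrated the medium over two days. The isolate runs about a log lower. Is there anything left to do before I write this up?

**Best answer:** Repeat both at MOIs of 0.001, 0.01 and 0.1, in triplicate with one cell batch. Make 0.001 your primary comparison, and check that every well becomes infected. Passaged stocks can carry defective particles that escape titration yet suppress growth, even at 0.01. Dilution makes them less likely to share cells with intact virus.

A gap at every dose before the plateau supports a slower strain. One confined to higher doses probably comes from your stock. Evidence for 0.001 as a cutoff is thin, so confirm with an independent, plaque-purified preparation.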